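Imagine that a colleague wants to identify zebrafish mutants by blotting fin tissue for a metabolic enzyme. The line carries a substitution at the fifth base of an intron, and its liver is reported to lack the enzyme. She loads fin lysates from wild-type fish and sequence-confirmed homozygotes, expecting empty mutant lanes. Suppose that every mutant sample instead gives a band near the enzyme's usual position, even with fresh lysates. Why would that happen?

Such a band arises when the antibody recognises either something the mutant gene still produces or an unrelated protein of similar size. Her two genotypes cannot separate these possibilities.

Residual protein is known in mice, where a GCN2 splice-donor mutant reported blank in macrophages gives a band in embryonic fibroblasts. The likely reason is that some transcripts still yield protein despite the damaged site. Even there, a real difference between cell types is unproven, as assay sensitivity could explain the blank. In her fish this is only a possibility, and many splice mutants are effectively null.

The weak point was letting a liver result predict a fin result. She should run mutant fin beside a dilution series of wild-type fin and fin from a validated null, probing for total enzyme at an epitope outside any skipped exons.

If the null also has the band, cross-reactivity is likely and she should change antibodies. If the null is blank while her mutant is not, she should call the allele leaky, identify the fish by DNA, and use a validated deletion whenever the enzyme must be absent.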